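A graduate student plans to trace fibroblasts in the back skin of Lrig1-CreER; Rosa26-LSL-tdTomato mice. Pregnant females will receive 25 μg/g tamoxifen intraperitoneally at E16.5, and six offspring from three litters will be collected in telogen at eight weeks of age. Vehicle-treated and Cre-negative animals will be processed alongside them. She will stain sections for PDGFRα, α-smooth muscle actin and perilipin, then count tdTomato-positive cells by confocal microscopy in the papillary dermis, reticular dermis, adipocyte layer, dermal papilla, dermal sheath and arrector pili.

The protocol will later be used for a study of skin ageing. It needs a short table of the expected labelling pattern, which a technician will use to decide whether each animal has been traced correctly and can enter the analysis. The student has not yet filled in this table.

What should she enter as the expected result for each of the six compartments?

Tamoxifen at E16.5 marks cells expressing Lrig1 over roughly the next day or two, and their descendants keep the label. In the dermis at that stage, these are mainly upper fibroblast progenitors. They supply the papillary dermis, arrector pili and follicle mesenchyme, while the lower lineage supplies most reticular fibroblasts and adipocytes. It is tempting, then, to write four positives and two negatives.

Consider, however, when each structure forms. The condensates that become the dermal papillae of the earliest follicles have already been set aside by E16.5, whereas later follicles can recruit freshly labelled cells. Papilla and sheath labelling should therefore vary between follicles, especially as one modest dose causes only partial recombination. Arrector pili muscles develop later from the upper lineage, so they should be a more dependable positive.

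Now consider the eight weeks before collection. The dermis expands greatly, its fibroblasts spread apart, and the boundary between its layers becomes less distinct. Since the label records ancestry, and Lrig1 expression has no perfectly sharp border, some reticular labelling is plausible in a correctly traced mouse. Demanding none could reject good animals and, in the ageing study, discard the very redistribution being investigated.

Other worries are already covered. Vehicle controls reveal recombination without tamoxifen, Cre-negative animals reveal background signal, and collection in telogen limits hair cycle variation. Lrig1 also labels follicle epithelium, but position and PDGFRα staining distinguish those cells from fibroblasts.

We can be fairly confident of the ranking, though not of percentages. She should enter clear but mosaic labelling for the papillary dermis, lower labelling that need not be zero for the reticular dermis, and little or none for the adipocyte layer, especially among perilipin-positive cells. The dermal papilla and dermal sheath should each read variable, with negative follicles acceptable, and the arrector pili should read positive in a proportion of cells. These entries should remain provisional until checked against her six animals. The technician should admit animals on clear dermal labelling above the controls, and record its distribution as a result without using it to exclude them.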